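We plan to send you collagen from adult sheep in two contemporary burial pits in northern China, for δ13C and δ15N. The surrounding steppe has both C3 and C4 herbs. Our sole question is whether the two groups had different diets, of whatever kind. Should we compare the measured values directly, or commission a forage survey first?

Thanks for asking. Your design resembles those in which one dietary trait gets mistaken for another. Wild C4 herbs in that region average about 2.3‰ higher in δ15N than C3 herbs, so grazing can imitate manured fodder. The evidence is mixed, and a manuring claim would need the offset checked locally, scaled by the C4 intake difference and subtracted.

That effect may well occur in your sheep, but it can separate the groups only if they ate differently, which is exactly your question. Skip the survey. Send one sample per animal, and compare the unadjusted pairs of values with a standard two-group multivariate test.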